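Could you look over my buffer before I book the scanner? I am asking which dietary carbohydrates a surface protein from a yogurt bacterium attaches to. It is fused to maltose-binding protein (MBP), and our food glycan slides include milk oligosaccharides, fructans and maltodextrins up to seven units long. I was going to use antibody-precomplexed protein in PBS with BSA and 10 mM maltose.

Replace the maltose with 10 mM maltotriose during binding, and put 1 mM maltotriose in each wash. Even a huge excess of maltose can leave MBP on printed maltodextrins, which it grips more tightly, and that would resemble adhesion to starch. Maltotriose competes roughly six times better.

Evidence is limited, especially for the washes, so check that matched MBP alone lights those spots without maltotriose and leaves them dark with it. Your protein's own starch binding could be blocked too, so test that separately with another tag.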